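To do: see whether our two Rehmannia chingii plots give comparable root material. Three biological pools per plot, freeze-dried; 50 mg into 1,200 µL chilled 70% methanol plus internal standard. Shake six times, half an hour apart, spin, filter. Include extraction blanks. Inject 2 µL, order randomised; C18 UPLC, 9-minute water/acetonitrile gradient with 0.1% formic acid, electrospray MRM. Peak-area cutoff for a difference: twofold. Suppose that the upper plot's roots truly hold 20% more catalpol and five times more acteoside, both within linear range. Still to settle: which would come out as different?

Your MRM areas count ions with the chosen precursor and fragment masses at a given retention time. Within the linear range, each compound's response factor cancels between plots, so the starting expectation is a ratio of 1.2 for catalpol and 5 for acteoside. If the plots were identical, both would sit near 1.

Drift between injections could move those ratios, but it would have to favour the upper plot by about 1.7-fold to push catalpol over your cutoff, or work against it by 2.5-fold to hide acteoside. Over a short run, variation of roughly 10 to 20% is more realistic. Randomisation keeps it from lining up with plot, and the internal standard would reveal a gross change.

Other root constituents could also alter the signal. Catalpol elutes early, near abundant sugars that can suppress ionisation, and a later-eluting standard would not correct that. However, equal dry masses of the same species and organ should suffer broadly similar suppression, so a 1.7-fold difference is unlikely. Isoacteoside shares acteoside's transitions, but normally separates on C18. Even if it merged completely and were equal in both plots, it would need to give more than three times the lower plot's acteoside signal to pull the ratio below two.

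Acteoside should come out as different, at about fivefold higher in the upper plot, while catalpol, at about 1.2-fold, should not. Its 20% increase is real but below your chosen threshold, so describe it as differing by less than twofold. By your criterion, the plots give comparable material for catalpol but not for acteoside.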